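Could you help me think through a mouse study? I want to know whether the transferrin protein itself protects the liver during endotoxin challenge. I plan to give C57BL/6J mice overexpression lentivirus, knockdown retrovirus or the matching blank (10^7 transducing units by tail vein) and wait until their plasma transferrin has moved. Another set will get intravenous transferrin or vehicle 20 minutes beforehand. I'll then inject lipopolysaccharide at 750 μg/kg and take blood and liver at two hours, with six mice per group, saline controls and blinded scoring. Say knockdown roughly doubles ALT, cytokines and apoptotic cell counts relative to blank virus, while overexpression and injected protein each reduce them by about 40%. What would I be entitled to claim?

Let's put each arm beside its control and ask what else differs. Matching blanks cover vector exposure, but knockdown also brings hairpin expression and a sustained transferrin shortage, which can load the liver with iron. That could plausibly double injury in a sensitised liver, and the blank wouldn't cancel it. We should check baseline injury and liver iron in the saline-treated knockdown mice. However, neither problem explains protection by protein given only 20 minutes beforehand, with no vector and little time for iron stores to change.

Next, we compare injected protein with vehicle. Could contaminating endotoxin induce tolerance? That generally takes hours, and a contaminant wouldn't explain the overexpression result. Could the protein simply mop up iron? Normal mice already have spare binding capacity and little free plasma iron, so that is a less obvious explanation for a 40% reduction, though we haven't excluded it. For the whole pattern to be an artefact, we would need different errors across the arms all lining up with transferrin level.

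So we can claim that transferrin protects against early endotoxin-induced liver injury and inflammation in these mice, with the injection arm showing that supplying the protein is sufficient and knockdown supporting a role for the endogenous pool. We should confine that to pretreatment and the two-hour endpoint. We can't yet say that it acts directly on hepatocytes or independently of iron. For the latter, we would compare iron-free and iron-saturated transferrin, with an unrelated protein as a control.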